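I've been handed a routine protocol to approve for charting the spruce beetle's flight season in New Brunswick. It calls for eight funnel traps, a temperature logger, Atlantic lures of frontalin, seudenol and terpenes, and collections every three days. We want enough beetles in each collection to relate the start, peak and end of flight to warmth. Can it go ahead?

These counts will pass through a stock attractant before they tell me anything about flight. Where a population's own scent differs from the packaged one, few individuals may respond, and periods of low activity turn into zeros.

The Atlantic lure is weak in this province, probably through such a mismatch. Perhaps 200 beetles spread over many collections would leave the tails nearly blank, so I'd tend to date the start too late and the end too early.

I'll change the bait before signing. A blend that follows eastern beetles' own production, MCOL, seudenol and spruce terpenes with frontalin left out, catches roughly four to eleven times as many. That goes in all eight traps for the entire season. Since the figure rests on little evidence, I'll pair each with an Atlantic trap at least 15 m away, to check the advantage at our site.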